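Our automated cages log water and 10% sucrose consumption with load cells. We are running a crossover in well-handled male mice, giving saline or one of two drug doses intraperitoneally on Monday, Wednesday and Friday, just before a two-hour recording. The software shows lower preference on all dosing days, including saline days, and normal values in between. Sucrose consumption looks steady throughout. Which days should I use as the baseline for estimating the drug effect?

Collect a new baseline, and look at your water channel. An unfamiliar injection, saline included, can increase water drinking, which lowers 100 × sucrose / (sucrose + water) despite steady sucrose consumption. Alternate-day dosing can leave this response intact, so normal rest days do not show habituation. Inject saline before recordings every day until water on those days returns to its uninjected range, and use the final sessions as baseline. Then repeat the crossover, giving saline on the intervening days. Evidence for daily scheduling is limited, so let your own water readings decide when to start.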